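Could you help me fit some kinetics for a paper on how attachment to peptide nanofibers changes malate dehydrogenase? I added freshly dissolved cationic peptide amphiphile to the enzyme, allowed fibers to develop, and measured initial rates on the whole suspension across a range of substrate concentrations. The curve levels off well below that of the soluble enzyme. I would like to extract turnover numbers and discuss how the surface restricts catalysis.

Your suspension contains leftover monomer as well as fibers, so a fit cannot assign the slowdown to the surface. Unassembled peptide can inhibit an enzyme that tolerates the finished structure. That is known for RubisCO with a few peptides, and your system needs its own check.

1. Measure rates with no peptide, fresh monomer and isolated fibers, keeping the last two at equal peptide concentration.
2. Most importantly, prepare material that spares the enzyme from monomer. Sonicate 2.5–5 mM peptide briefly in buffer alone and let it stand for three days at room temperature. Sediment the fibers for an hour at around 400,000 g and 4 °C, and take up only the pellet in new buffer.
3. Bind the enzyme for 16–20 hours at 4 °C, at a pH where it is negatively charged, then sediment and resuspend.
4. Determine bound enzyme by subtracting the unbound amount from the input. A pellet after five minutes at 8,000 g warns of precipitation.
5. Repeat the substrate series and divide Vmax by the molar concentration of bound active sites.

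Report this turnover number as apparent, since some sites may be inaccessible.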